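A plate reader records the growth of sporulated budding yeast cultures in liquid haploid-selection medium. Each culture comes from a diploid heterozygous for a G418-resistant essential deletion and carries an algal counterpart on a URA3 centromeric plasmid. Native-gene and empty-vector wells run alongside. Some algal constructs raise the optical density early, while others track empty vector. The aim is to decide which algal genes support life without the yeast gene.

A well's density is the sum of rescued cells and background. If rescued cells are few or slow, that sum is nearly the background alone. A flat comparison therefore cannot exclude rescue, however well the native gene performs. On agar, this selection can miss about a third of rescuers. Evidence is limited and inconsistent across labs, so measure your own loss against the following test.

Removing background requires observing spores individually. Hence, dissect tetrads for every negative or doubtful well, with both controls, and allow a week on nonselective agar.

Each tetrad contains two wild-type and two deletion spores. Without rescue, at most two live. With rescue, and imperfect plasmid inheritance, some tetrads give three or four. The extra colonies, however small, must carry the deletion and need the plasmid, so they grow on G418 and without uracil but fail on 5-FOA. Their recurrence establishes complementation.

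Plasmid inheritance ignores the deletion, so W plasmid-bearing wild-type spores imply about W opportunities for rescue. Dissect twenty tetrads and continue until W is about fifteen. Zero rescues then means noncomplementation, provided the native gene rescues and empty-vector deletion spores die. Otherwise, the question remains open.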